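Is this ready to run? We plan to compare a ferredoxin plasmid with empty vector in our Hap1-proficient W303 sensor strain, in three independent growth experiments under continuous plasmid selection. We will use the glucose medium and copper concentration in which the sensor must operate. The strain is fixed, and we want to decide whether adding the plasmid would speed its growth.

Plasmid loss is the first thing most people would query, but your selection covers that. My attention went to the healthy host, since a system with room to spare can hide the value of an extra component. Fungal variants with better enzyme secretion can look ordinary as germlings, probably because little is yet being asked of them. Likewise, ferredoxin protects Hap1-defective BY4741 against copper without detectably helping W303, so a target hunt in W303 could miss it.

You, though, are asking whether the plasmid helps this strain under its working conditions. If spare capacity makes it useless, that is the correct answer for your purposes, and rescue in another host would not alter it. Go ahead as planned, calculate growth rates as ln(2) divided by doubling time, and adopt the plasmid only if it usefully outperforms the empty vector.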